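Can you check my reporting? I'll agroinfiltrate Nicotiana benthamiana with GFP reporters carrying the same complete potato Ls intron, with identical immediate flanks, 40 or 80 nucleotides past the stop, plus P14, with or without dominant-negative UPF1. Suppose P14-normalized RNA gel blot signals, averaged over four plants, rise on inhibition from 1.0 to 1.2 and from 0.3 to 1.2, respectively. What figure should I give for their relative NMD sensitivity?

I'd begin by comparing each reporter with itself. The 40-nucleotide construct rises 1.2/1.0, or 1.2-fold, and the 80-nucleotide construct rises 1.2/0.3, or 4-fold. Fixed differences in transcription or probe response cancel within each of those ratios, so what I need to ask is whether anything else changes with the inhibitor, and does so unequally for the two constructs.

Splicing is my first candidate, since an unspliced transcript carries no junction complex and has a longer 3′ UTR. If the 40-nucleotide construct spliced poorly, it could look insensitive for the wrong reason. But both have the same complete, efficiently spliced intron with identical immediate flanks, and dominant-negative UPF1 acts on decay, with no obvious route to altering the splicing of only one. Explaining a more than threefold difference would take a major splicing defect, which should show on the blot as a band roughly 200 nucleotides longer. I'd quantify the spliced band, and I see no reason to expect trouble there.

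Then I wonder about the normalizer, because the inhibitor or the extra Agrobacterium strain could shift P14 RNA. That would scale both fold changes by the same factor, so it cancels when I divide one by the other. It could account for the small 1.2-fold rise, which I wouldn't call evidence of NMD by itself, but it can't account for the gap between reporters. Their convergence at 1.2 under inhibition also fits similar production with different decay.

I'd report that the 80-nucleotide reporter is about 3.3 times as responsive to UPF1 inhibition as the 40-nucleotide reporter, calculated as 4.0/1.2, and give both fold changes alongside it, with uncertainty from the per-plant ratios. I'd describe this as relative NMD sensitivity measured from steady-state RNA, since inhibition may be incomplete and decay rates weren't measured directly.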